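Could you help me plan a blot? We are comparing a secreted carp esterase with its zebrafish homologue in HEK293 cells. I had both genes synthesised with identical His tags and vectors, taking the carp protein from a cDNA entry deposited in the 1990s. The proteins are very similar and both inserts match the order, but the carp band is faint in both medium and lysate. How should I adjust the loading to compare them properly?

Check the carp protein, residue by residue, against an independently determined sequence before adjusting anything. Synthesis reproduces database errors, and a few wrong residues can ruin expression while barely affecting identity. RefSeq rhesus lymphocryptovirus gH is a precedent: a probable assembly error near residue 614 keeps the frame but removes a cysteine and severely lowers expression. That is only one gene, so your entry may well be correct.

1. Trace both fish records and find sequences that were not copied from them. Failing that, sequence fresh cDNA, taking care to identify the same gene copy.
2. Align the versions with several fish homologues. Inspect every difference, especially mismatches beside gaps, lost conserved cysteines and new prolines, and check the native DNA for short frameshifts.
3. Rebuild if independent reads and conservation favour another version.
4. Express the original, revised and zebrafish constructs together. Blot dilutions from equal total protein and normalise unsaturated signals to total protein.

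Rescue by that change alone explains the deficit. If the sequences agree or rescue fails, examine transfection, solubility and true species differences.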